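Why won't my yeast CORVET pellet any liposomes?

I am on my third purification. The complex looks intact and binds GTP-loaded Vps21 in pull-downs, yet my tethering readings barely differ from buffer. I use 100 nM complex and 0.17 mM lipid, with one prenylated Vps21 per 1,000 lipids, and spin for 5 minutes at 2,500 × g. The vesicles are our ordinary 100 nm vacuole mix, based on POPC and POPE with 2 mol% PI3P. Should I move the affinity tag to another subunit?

Leave the tag for now, because your vesicles have two problems that could each explain this. CORVET wants roughly 10 mol% PI3P, so the amount customary for HOPS is about fivefold short. It also tethers poorly on palmitoyl-oleoyl lipids even with ample PI3P, possibly because it needs loose packing.

Remake them with 10% long-chain PI3P by moles, lowering PC to 37.6%. Use 18:2/18:2 chains for that PC and for 18% PE, 4.4% PS and 2% PA. Complete the mix with 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE. Resist trimming it to PC, PE and PI3P, which won't work even with the right chains.

Keep your other conditions, and compare 1 − (fluorescence left in the supernatant / initial fluorescence) with no-CORVET and no-Rab tubes.

The exact requirement hasn't been mapped closely and could vary with your setup. You can check by making 2, 6, 10 and 12% PI3P versions with 45.6, 41.6, 37.6 and 35.6% PC, respectively.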